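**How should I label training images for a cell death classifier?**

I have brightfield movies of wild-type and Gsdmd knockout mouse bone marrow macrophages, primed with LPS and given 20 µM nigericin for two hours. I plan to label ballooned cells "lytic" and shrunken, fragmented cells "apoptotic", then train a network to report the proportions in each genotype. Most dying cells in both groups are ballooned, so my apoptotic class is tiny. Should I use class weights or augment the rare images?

**Best answer**

Record new movies with 5 mM ATP as the trigger before you train anything. Nigericin can make GSDMD-deficient macrophages balloon while their apoptotic caspases are active, probably through its own osmotic effects. Your missing apoptotic cells may therefore be in the lytic class, and reweighting cannot repair wrong labels. With ATP, these cells typically shrink and fragment.

1. Prime both genotypes with 100 ng/mL LPS for three hours. Include wells with NLRP3 inhibited or deleted, because ATP also causes receptor-driven blebbing.
2. Two hours before stimulation, add a fluorogenic caspase-3/7 (DEVD) substrate and 0.1 µg/mL propidium iodide (PI).
3. Take a baseline, add ATP, and image immediately and every few minutes. Follow some wells past two hours for secondary necrosis.
4. For each cell, calculate lag = PI onset time − DEVD onset time. There is no validated cutoff, so let the spread of wild-type lags define "simultaneous".
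5. Label shrinkage and fragmentation with a clearly positive lag as apoptotic, even if lysis follows. Label swelling with simultaneous signals as lytic. Report conflicts as ambiguous, and do not label transient blebbing as death.
6. Check population curves, dividing positive counts by the count in a detergent-permeabilized well of matching genotype and density. Expect DEVD to lead by roughly an hour in knockouts and to rise with PI in wild-type cells.

Do not take labels from DEVD positivity alone, since pyroptotic cells light up too. The substrate may also enter intact cells slowly, shortening the apparent lag. Annexin V staining without PI uptake, or strong caspase-3 and caspase-8 cleavage, gives useful confirmation.

Evidence for this trigger effect is limited and labs report mixed results, so first run both triggers side by side on your own cells, with blots from matching wells.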